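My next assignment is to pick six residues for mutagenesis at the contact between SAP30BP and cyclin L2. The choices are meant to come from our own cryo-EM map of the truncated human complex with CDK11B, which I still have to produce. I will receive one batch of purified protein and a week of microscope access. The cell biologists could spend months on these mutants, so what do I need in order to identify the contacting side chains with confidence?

A rushed map could have me naming the wrong side chains. This complex can show extreme preferred orientation on conventional grids, and missing views smear density enough to make contacts ambiguous. A clean gel and lovely 2D classes would not protect me, so I need evidence of coverage in 3D before using up the week.

Since I expect bias, I will set up a comparison from the start. There is a workable recipe using a published 21-residue "cryo-peptide", and I will order exactly that one. Nobody knows why the particles align, or how much of the recipe's map quality comes from the peptide as opposed to grid choice, particle numbers and processing. I therefore want peptide-free grids too.

First, I will dilute the batch to about 0.4 mg/mL in 40 mM HEPES-KOH pH 7.9, 200 mM KCl and 2 mM MgCl₂, and divide it on ice. One tube gets 200 µM peptide.

Second, I will freeze at least two grids per tube in the same session. Each plasma-cleaned UltrAuFoil R1.2/1.3 grid gets 4 µL at 5 °C and 100% humidity, with a 1–2 second blot before plunging.

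Third, I will collect about 500 movies per grid from similar ice, running 2D classification and 3D refinement live. I will compare angular distributions and directional Fourier shell correlation on equally sized particle sets. The views can be lopsided provided that they fill Fourier space. This is the step that can save me days.

If the plain grids pass, I will use them. If only the peptide grids pass, I will use those. If neither does, detergent, a support film, tilting or a new construct are all fair next moves.

For the main run, I will allow upwards of ten thousand movies and extra classification for rare views. With peptide present, I must also ask whether stray density near the contact belongs to it. I will hand over six residues only when their side chains are clear in an adequately sampled map.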